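**Interpreting blank plates**

A quick reader of a saturation-transfer NMR map takes a silent part of a sugar to be untouched by the protein. But a contact registers only if its spectral line stays narrow, and a key contact can broaden out of sight, probably by exchanging between bound and free states.

Dark cells in a fly brain can mislead too. A recombination reporter inserted within a gene may stay unlit despite receiving its activator and recombinase, possibly because that gene is silenced. In both cases, seeing the event depends on a separate condition.

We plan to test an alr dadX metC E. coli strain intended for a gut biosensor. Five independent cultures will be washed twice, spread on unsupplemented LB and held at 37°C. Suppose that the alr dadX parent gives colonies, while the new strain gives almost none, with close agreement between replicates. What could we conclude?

Only that escape on LB has fallen. Escape is our contact or recombination event, and an unbroken cell is our narrow line or unsilenced gene. Escapees short of wall material probably lyse before becoming visible, in every replicate alike, so we would overstate containment.

Osmoprotective medium yields around ten times as many D-alanine escapees, and the benefit of deleting metC can disappear on it. The deletion may still help in the gut, which needs its own test. Before claiming an improvement:

1. Pour brain-heart infusion agar with 100 g/L sucrose and 5 mM magnesium sulfate, alongside LB.
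2. Plate both strains on both, adding 200 µg/mL D-alanine for viable counts.
3. Count to a plateau, and confirm colonies on their original medium.
4. Report both strain ratios with confidence intervals, and rest containment claims on each strain's highest frequency.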